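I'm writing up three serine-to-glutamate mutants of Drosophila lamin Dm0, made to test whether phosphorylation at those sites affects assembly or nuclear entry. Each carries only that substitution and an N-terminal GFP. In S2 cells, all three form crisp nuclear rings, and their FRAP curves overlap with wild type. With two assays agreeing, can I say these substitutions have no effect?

Writing "no effect" could dismiss a real defect. Dm0's farnesyl anchor can keep a poorly polymerizing protein both at the rim and immobile, fooling your two assays together.

Make nonfarnesylatable copies of wild type and all three mutants by swapping the CaaX cysteine for serine. Repeat localization and FRAP on all eight constructs in S2 cells at matched expression, comparing within each background and compartment. A difference appearing only without farnesylation suggests masking. Evidence for this is thin, so check each site. Meanwhile, write "no difference detected in the farnesylated protein, although anchoring could conceal one."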